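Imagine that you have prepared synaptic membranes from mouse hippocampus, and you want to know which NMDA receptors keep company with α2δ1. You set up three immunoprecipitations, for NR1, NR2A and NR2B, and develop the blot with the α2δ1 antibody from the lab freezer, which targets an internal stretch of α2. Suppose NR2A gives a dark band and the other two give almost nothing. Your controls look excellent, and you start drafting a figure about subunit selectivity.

Now, what have you actually measured? You have measured the α2δ1 that this antibody can see. Other receptors may hold a form that it reads poorly, even after denaturation, so a shared association can look specific to NR2A. And where is the band with NR1, which every assembled receptor contains?

So you ask other parts of the molecule. Split every reduced eluate across replicate blots, with input and IgG on each. Make an α2 N-terminal antibody your main probe, confirm with one against δ1, and treat the freezer antibody as an extra. Because δ1 is small, use a gradient gel and 0.2 µm PVDF.

Here is the rule to write down. When the N terminus and δ1 both rise reproducibly above IgG, the partner is associated. You may say "no detectable association" only when the bait came down well and every probe is negative.

Are sugars hiding the internal epitope? Perhaps, but we have little evidence. You can check whether PNGase F brings the signal back, though you need the separate antibodies either way.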